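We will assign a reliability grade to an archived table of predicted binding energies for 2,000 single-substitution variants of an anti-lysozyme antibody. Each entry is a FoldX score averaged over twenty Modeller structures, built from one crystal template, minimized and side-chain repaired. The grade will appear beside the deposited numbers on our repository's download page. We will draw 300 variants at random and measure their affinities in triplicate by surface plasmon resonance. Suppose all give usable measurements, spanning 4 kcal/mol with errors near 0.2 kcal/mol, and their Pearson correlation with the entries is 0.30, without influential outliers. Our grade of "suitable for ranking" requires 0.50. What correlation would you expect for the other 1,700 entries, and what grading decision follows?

The 300 variants are drawn at random from the very table being graded, and nothing is fitted to their measurements. They should therefore represent the other 1,700, unless something in the comparison distorts the correlation.

On the prediction side, minimization and side-chain repair remove clashes, but they can also erase strain that really weakens binding. Averaging twenty structures suppresses noise while preserving any bias from the single template. Those effects might explain a poor score, but they apply equally to sampled and unsampled entries. People will download these numbers as they stand, so the possibility of better modelling has no bearing on the grade.

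The measurements could be unfair to the table. Attaching a protein to the chip can alter its affinity, though a shared offset in binding energy leaves correlation untouched. The surface can also attract positively charged lysozyme, and regeneration can wear down binding activity. Triplicates would not expose every such bias, but with all variants giving usable measurements across 4 kcal/mol, I have no reason to suspect a distortion large enough to matter.

Random error is easier to size. If that span corresponds to a standard deviation of roughly 0.8 to 1 kcal/mol, errors of 0.2 reduce the correlation by only two or three percent. Correcting for them gives about 0.31. The range is broad enough for a fair test, and influential outliers are already excluded.

That leaves the luck of the draw. With 300 points, the standard error is about 0.05, giving a 95 percent interval of roughly 0.19 to 0.40. Allowing for variation in the remaining entries widens this only slightly, and 0.50 stays far outside it.

I expect a correlation near 0.30 for the other 1,700, very probably between about 0.2 and 0.4. I would withhold "suitable for ranking" and print the measured correlation, interval and sample size beside the download. I am confident enough to assign that grade without further measurements.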